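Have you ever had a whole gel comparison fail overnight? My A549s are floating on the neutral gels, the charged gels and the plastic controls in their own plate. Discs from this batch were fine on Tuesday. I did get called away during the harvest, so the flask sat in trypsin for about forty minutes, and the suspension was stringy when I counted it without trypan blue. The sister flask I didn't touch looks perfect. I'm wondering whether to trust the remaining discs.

The forty minutes in trypsin is almost certainly what did it, and I'd keep the discs. Your plastic controls failed in a separate plate, where nothing from the gels could reach them, and the same batch worked on Tuesday. The healthy sister flask also argues against a problem with the line or a shared incubator.

A549s normally need only about five minutes. Much longer strips the surface proteins they attach with and can rupture cells, and the stringiness was most likely DNA from those that lysed. Without trypan blue, dead cells went into your count, so you probably seeded far fewer live ones than you thought. I'd discard those plates, since any survivors would give you a skewed comparison.

Repeat from the sister flask, reseeding some first to keep your stock going. Rinse with PBS, trypsinise for three to five minutes at 37°C, and quench with a few volumes of serum-containing medium as soon as the cells round up and release with a tap. Spin at about 200 g for five minutes, resuspend gently and count with trypan blue. You want a smooth suspension with viability above 90%.

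If discs are scarce, seed just one of each type alongside plastic first. Cells on plastic should be attaching within about four hours and spread by morning, though the gels may lag, especially the neutral ones. Only suspect the discs if plastic looks good and they do clearly worse than on Tuesday. If healthy cells fail on plastic too, try fresh complete medium and check that the plate is tissue culture treated.

Next time you're called away mid-harvest, add complete medium before you go. The cells tolerate waiting far better once the trypsin is quenched.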